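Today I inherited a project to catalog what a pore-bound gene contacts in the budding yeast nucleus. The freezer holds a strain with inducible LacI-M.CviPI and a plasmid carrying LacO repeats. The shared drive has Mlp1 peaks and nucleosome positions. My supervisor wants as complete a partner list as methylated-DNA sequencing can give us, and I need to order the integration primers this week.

Ordinarily I would integrate as close to the gene as possible, and here that would cost me most of the list. An array within about 3 kb of the pore attachment finds several times fewer distant partners than one 6–9 kb out, sometimes less than a tenth as many. Presumably it is held too still to meet them. I would get no warning, either, because the surrounding DNA would be well methylated.

So the primers are my big decision. I will check both flanks of each candidate site and take one whose nearest Mlp1 peak is 7–9 kb away. Going far beyond that would increasingly sample regions away from pores. If we later want just the tightest associations, I can add a strain at 2–3 kb.

At the bench, I need 256 repeats and about two hours of gentle induction. I will try several inducer levels and keep whichever best separates local methylation from that in cells with enzyme but no array. Then I will pull down methylated DNA with an antibody and sequence it.

I will sum reads within nucleosome-depleted regions, as uniform bins water down the gains. My cutoffs against the control are log2 fold change above 0.7 and adjusted P below 0.05. A hit is long-distance if it lies past 30 kb or on a different chromosome. Each count gets reported with its anchor distance and compared only with counts at similar distances.

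To trust the list, I want Mlp1 binding to be more common among partners than among all nucleosome-depleted regions. I also want distant contacts to disappear, and local ones to remain, when MLP1 and MLP2 are both deleted. I will test a few pairs by targeted 3C, since Hi-C, Micro-C and 4C would probably overlook them.

The evidence for the exact spacing is thin. If my list is sparse, I will try another site past 6 kb before believing it.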